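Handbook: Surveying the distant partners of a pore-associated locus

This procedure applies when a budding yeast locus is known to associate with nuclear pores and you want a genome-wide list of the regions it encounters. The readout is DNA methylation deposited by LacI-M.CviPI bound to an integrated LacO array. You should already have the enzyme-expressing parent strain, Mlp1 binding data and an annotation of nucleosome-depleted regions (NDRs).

Settle the array's position before anything else, because it can change the number of distant partners detected by tenfold or more.

1. Locate the closest Mlp1 peak upstream and downstream of every proposed insertion. The shorter distance is the one that matters, even if that peak belongs to another gene.
2. For a broad survey, make that distance about 7–9 kb. An adjacent array seems more faithful to the locus, but within about 3 kb it misses most distant contacts. Anchored chromatin probably moves little, whereas a longer tether roams and leaves lasting marks. Avoid much larger offsets, which bring in more partners away from pores.
3. Reserve 2–3 kb for occasions when you want only the most intimate partners.
4. Integrate 256 repeats and apply weak induction for roughly two hours. Titrate for the highest local signal relative to the parent without an array, which measures untargeted methylation.
5. Sequence the immunoprecipitated methylated DNA and tally reads by NDR, since fixed windows blur the signal.
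6. Require log2 fold change above 0.7 and adjusted P below 0.05 against the parent. Hits over 30 kb away or on another chromosome are long-distance.
7. State the spacing with every total, and match it between loci. If a close array yields little, move it past 6 kb before interpreting the result. Strong nearby labeling does not establish reach.
8. Compare the Mlp1-bound share of partners with that of all NDRs. Expect roughly half against a tenth for a productive array.
9. Delete both MLP1 and MLP2 to test pore dependence, looking for loss of distant signal with local signal intact. Verify chosen pairs by targeted 3C, because 4C, Hi-C and Micro-C seldom detect them.

The recommended window is not a measured optimum, and the mobility explanation is inferred. A second insertion site helps check for local effects.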